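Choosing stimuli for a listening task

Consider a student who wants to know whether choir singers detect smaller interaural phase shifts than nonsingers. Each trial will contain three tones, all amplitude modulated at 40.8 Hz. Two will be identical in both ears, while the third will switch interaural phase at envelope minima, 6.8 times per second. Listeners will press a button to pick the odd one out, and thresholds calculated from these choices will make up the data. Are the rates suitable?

They are. This pairing needs care in EEG, where switching makes the measured 40.8 Hz steady-state response larger on average than it is for identical sound in both ears. An experimenter who needs those responses to agree as a quality check has reason to use 81.6 Hz instead. The student, however, is collecting button presses and has no neural amplitudes to compare. The modulation serves its usual purpose of providing quiet moments in which to switch phase without clicks. She should keep 40.8 Hz and measure thresholds as planned.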